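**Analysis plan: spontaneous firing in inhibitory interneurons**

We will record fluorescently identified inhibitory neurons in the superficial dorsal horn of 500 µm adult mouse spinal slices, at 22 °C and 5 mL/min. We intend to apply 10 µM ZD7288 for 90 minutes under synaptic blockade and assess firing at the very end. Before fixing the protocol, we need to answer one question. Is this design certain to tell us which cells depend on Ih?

**Rationale.** Ninety minutes works in this preparation, but it does not make every verdict certain. Ih can take well over an hour to approach complete block here, so the long exposure avoids the main error of a brief one, which is calling a cell resistant while it still has the current. It cannot prove that a silenced cell depended on Ih, because deterioration or another action of the drug could contribute over that period.

**Confirmation of timing.** A few neurons will first be voltage-clamped at our working depth, temperature and flow, divided between ZD7288 and vehicle. At five-minute intervals we will step from a holding potential of −62 mV to −132 mV for 1.5 seconds. Subtracting instantaneous from steady-state current will give Ih. We require nearly complete block at the endpoint, together with a stable current in vehicle, and will make any adjustment before collecting firing data.

**Measurement windows.** Each firing experiment will open with 30 minutes of 5 µM NBQX and 20 µM picrotoxin, with minutes 25–30 serving as control. Cells that resist these blockers will then receive ZD7288 or vehicle for 90 minutes in their continued presence. The test window will be minutes 115–120 of the whole recording.

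**Outcome.** A cell will be classed as inhibited when its test rate divided by its control rate is 0.20 or less. Roughly three quarters of superficial dorsal horn neurons that resist synaptic blockade respond this way, though our subset may differ. Evoked spikes will be excluded, since ZD7288 can make them more numerous. No cell lost before the test window will be classed as resistant.

**Interpretation.** The vehicle group will show how often rundown alone meets the criterion. We will proceed with the 90-minute design and report inhibition beyond that level as ZD7288 sensitivity that supports a role for Ih.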